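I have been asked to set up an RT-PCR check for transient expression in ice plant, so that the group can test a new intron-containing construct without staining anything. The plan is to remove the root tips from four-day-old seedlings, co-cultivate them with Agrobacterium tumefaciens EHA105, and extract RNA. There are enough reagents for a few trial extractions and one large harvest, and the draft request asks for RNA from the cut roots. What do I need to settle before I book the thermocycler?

A quick run on roots alone could have me reporting a dead construct when it works. In ice plant seedlings of three to five days given EHA105 carrying pBISN1, taking off the root tip makes more seedlings stain for GUS, but the roots themselves do not stain. The blue is mainly in the cotyledons and less often in the hypocotyl. So the benefit of the cut tells me nothing about which piece to grind.

That pattern comes from staining, and it isn't established for a more sensitive assay like mine. Roots might receive DNA and express it too weakly to turn blue. I should let my own assay choose the organ.

1. I will keep the four-day-old seedlings and the root tip removal. Age matters, because seedlings infected at seven days rarely stain, and then only in the hypocotyl.
2. I will induce the bacteria in acidic AB-MES medium with 200 µM acetosyringone and resuspend them in Murashige and Skoog medium at 2.5 × 10⁹ cfu/mL.
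3. After two days of co-cultivation, I will wash the seedlings and give them one day of recovery with timentin.
4. I will divide one infected batch into cotyledons, hypocotyls and roots, and extract each separately. This is the step that protects the large harvest, so the trial reagents go here.
5. I will design the RT-PCR to detect the spliced transcript. Leftover bacteria still carry the construct, but they cannot make that product.
6. I will run equal amounts of each organ through the assay and see which gives the strongest signal.

Cotyledons are my first candidate, and an empty root lane will not send me back to recloning. I am changing the request to three small extractions, followed by a large harvest of whichever organ comes out best.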